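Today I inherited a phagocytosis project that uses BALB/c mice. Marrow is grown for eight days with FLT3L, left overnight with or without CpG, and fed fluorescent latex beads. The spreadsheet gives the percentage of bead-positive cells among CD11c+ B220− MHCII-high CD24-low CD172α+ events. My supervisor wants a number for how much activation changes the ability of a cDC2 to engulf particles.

The overnight CpG is what catches my eye, because it changes which cells occupy that gate. Without stimulation, roughly half may be CD115+ CX3CR1+ DC-lineage precursors, which are greedy for beads but poor at priming T cells. CpG depletes them and increases mature cDC2s. Bead positivity could therefore fall without any cDC2 changing its behaviour.

I need a rerun that includes CD115, CX3CR1 and CD83, stained on ice so that CD115 stays detectable. Fluorescence-minus-one controls will define the CD115− CX3CR1− cells inside our existing gate, and only those will be counted or sorted as cDC2s. CD83 then distinguishes mature from immature ones. Using CD83 alone would lump precursors with the immature cells.

For both treatments, I will report each subset's frequency beside its bead uptake at 37°C and 4°C, and compare like with like. My expectation of half is borrowed from one laboratory's C57BL/6 work, so the untreated wells must tell me what holds for BALB/c.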